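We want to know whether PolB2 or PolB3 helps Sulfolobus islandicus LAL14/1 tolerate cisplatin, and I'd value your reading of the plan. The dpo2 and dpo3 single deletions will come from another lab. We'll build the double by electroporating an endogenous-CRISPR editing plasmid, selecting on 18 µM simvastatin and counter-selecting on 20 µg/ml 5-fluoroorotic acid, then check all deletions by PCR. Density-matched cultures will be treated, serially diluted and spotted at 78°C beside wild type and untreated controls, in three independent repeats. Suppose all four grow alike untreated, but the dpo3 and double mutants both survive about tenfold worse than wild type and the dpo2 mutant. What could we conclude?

Your final number depends on the strains, the dose they receive and the survivors you recover, so I would follow them in that order.

The editing plasmid enters, directs the deletion and is removed on 5-fluoroorotic acid. PCR confirms the locus, but selection and single-colony purification could also fix an unseen mutation. One arising while you build the double cannot explain the sensitive dpo3 single, which never went through those steps. One already in the dpo3 strain could be inherited if that is your starting parent. However, it would have to cause tenfold cisplatin sensitivity while leaving growth normal, and few random mutations would do so. That is much less likely than an effect of deleting a DNA polymerase. Building the double from the dpo2 strain would give you an independent dpo3 deletion and all but remove the doubt.

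Next, cisplatin loses chloride in the hot medium, and some binds medium components and proteins before it reaches DNA. That changes the effective dose, but equally for density-matched cultures given the same stock. Residual drug is diluted along with the cells and carried onto the plates similarly for every strain.

Finally, cells with adducts repair them, tolerate them or fail to form colonies. Slowly recovering survivors could be missed on an early reading, but untreated growth is equal, and a longer incubation would readily distinguish delay from death. A reproducible tenfold shift is about one dilution step, so it is detectable, though approximate.

You could conclude that PolB3 helps LAL14/1 survive cisplatin, while PolB2 makes no detectable contribution under these conditions, even as a backup when PolB3 is absent. The assay would not distinguish lesion bypass from repair synthesis, or exclude a small PolB2 effect. Restoring dpo3, alongside a catalytically inactive version, would confirm the assignment and test whether its polymerase activity is required.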